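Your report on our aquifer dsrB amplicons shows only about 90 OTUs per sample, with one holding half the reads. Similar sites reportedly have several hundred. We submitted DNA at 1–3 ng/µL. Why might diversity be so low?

My best bet is that few amplifiable dsrB copies went into the PCR, although a truly dominant sulfate reducer is also plausible in groundwater. A concentration of 1–3 ng/µL is usually workable, but it measures total DNA, of which sulfate reducers may be a tiny fraction. These are the causes I'd consider, in order:

1. Too little target may have amplified, because of scarcity or inhibitors. Rare types then drop out and others dominate by chance. Run dsrB qPCR on neat and 1:10 DNA. Fewer than about a thousand copies per reaction makes this a concern, and a delay well short of 3.3 cycles on dilution indicates inhibition. Concentrate or clean the DNA accordingly, then pool triplicate PCRs using as few cycles as possible.

2. The community may really be uneven. Stable aquifers with few electron donors can favour one population. The same OTU dominating independent extractions, with a matching sulfate reducer in any 16S data, would support this.

3. The published numbers may not be comparable. Clustering thresholds, singleton removal and read depth can change richness severalfold, and sediment is usually richer than pumped water. Reprocessing one published dataset alongside yours at equal depth would settle it. Deeper sequencing will only help if your rarefaction curves are still rising.

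4. The primers may favour some lineages and miss others. Compare them with those used at the other sites, and try a broader mix on a few samples if they differ.

The quickest first step needs no more DNA. Ask us for the rarefaction curves, any negative control results and a BLASTx check of the dominant OTU, to confirm it is dsrB and not a contaminant. Ask which clustering method we used too, since abundance-based greedy clustering can absorb distinct sequences into one large OTU. That may not matter for your dsrB, but reclustering with OptiClust at the same threshold would show whether the OTU splits. Then have two or three extracts amplified and sequenced in separate replicates. Poor agreement indicates too little template, while close agreement points to biology or primer bias.

If template is limiting and the extracts are spent, filter several times more water and elute in 30 to 50 µL, including a field blank.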